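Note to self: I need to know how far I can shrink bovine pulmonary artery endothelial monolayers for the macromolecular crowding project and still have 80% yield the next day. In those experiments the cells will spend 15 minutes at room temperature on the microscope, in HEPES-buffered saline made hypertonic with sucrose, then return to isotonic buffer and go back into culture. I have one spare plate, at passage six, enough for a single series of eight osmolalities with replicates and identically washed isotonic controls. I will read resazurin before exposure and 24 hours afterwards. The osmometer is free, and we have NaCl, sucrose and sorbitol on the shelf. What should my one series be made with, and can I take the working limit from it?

The number I need applies to one particular treatment: fifteen minutes in sucrose saline at room temperature, a return to isotonic buffer, and a day in culture. With one plate, I want the test wells to resemble that treatment as closely as possible.

NaCl is easier to dissolve and keeps the solution thin, but it raises ionic strength and supplies ions that cells can take up to recover volume. Sorbitol is closer, though it is smaller and may enter cells differently. With either, equal osmolality need not mean equal injury, though results on this differ between labs, and I would have no plate left to establish the conversion.

Sucrose does bring more than water loss. It is viscous, washes out slowly and can be taken up by pinocytosis. Those would complicate a claim that shrinkage alone kills the cells, but my microscope samples will experience them too, so they belong in the limit. Its nonideal behaviour at high concentration is dealt with by measuring each solution on the osmometer.

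Cooling, time out of the incubator and cells lost to pipetting are shared by the identically washed controls. The first resazurin reading corrects for uneven seeding, and any effect of the dye is also common to all wells. Passage six is unremarkable, provided I later use monolayers of similar age and confluence.

What the controls cannot cancel is a change in dye reduction per cell after osmotic stress. I expect much of that to settle by 24 hours, but unusually active survivors could conceal some loss, and gaps in a monolayer are easy to see.

I will make the series with sucrose in the same HEPES saline, follow the real timing, and divide each well's after-to-before ratio by that of the controls. My working limit will be the highest measured osmolality up to which the replicates stay clearly above 80%, with a look under phase contrast to confirm that coverage agrees. I am confident that this is a usable limit for this protocol, although its precision is only as good as the spacing of the eight steps.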